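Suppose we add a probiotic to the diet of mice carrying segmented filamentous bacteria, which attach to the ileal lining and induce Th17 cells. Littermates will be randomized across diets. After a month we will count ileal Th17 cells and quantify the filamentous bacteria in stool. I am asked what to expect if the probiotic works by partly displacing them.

Differences between litters would be the usual objection, but randomization covers that. My prediction depends more on using discarded cells to count anchored ones. Release and residence needn't change together, so a smaller colony might leave much the same trace downstream.

I would expect fewer Th17 cells, but I can't promise lower stool counts. If those stayed flat, we might dismiss displacement and announce direct immune suppression.

That is unproven for these bacteria, but it is a real trap with Tritrichomonas. A competitor can reduce its cecal population while fecal copies persist, probably because feces miss protists in mucus, and ileal tuft transcripts follow the cecal number. The useful site depends on the organism: cecum for that protist, ileal mucosa for mine. I'll therefore quantify the bacteria in a fixed length of terminal ileum from each mouse, and plot Th17 counts against tissue and stool values separately. Displacement should show as lower tissue counts, with both diets on one line.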